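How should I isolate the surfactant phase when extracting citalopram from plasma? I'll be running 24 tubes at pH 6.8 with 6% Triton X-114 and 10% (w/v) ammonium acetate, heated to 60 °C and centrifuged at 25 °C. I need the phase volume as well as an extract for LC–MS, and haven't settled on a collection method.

Best answer: The easy method is to pour and call whatever stays behind the extract. As with any measurement of leftovers, that reads high if a second material stays too, so the choice depends on where the water ends up.

Trouble requires an aqueous layer underneath the surfactant. You get one in this system at 20–30% ammonium acetate, where the extract is the middle of three layers. There, the bottom layer has to come out by microsyringe, or it adds to the volume and dilutes the drug.

At 10%, with your surfactant level, pH and temperatures, only two layers form, and the surfactant is the lower. Ordinary decanting is therefore enough. Pour off the aqueous layer, measure the viscous phase that remains, and dilute it with ethanol for injection.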